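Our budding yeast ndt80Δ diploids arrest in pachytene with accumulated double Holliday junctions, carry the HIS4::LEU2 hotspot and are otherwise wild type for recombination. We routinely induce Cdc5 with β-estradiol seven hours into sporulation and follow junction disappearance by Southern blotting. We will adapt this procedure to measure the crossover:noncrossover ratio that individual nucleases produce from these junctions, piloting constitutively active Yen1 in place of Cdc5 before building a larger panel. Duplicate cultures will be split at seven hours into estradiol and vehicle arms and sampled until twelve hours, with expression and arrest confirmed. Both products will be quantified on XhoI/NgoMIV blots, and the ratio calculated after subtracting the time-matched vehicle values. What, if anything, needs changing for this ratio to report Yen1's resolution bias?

The subtraction reports resolution bias only if the extra products in the estradiol arm come from the accumulated junctions, with all other product formation equal between arms.

Noncrossovers form without junction cleavage during ndt80Δ arrest, along with a few crossovers. Those present at seven hours are shared by the split cultures and subtract correctly. Escape from arrest would activate other resolvases, but arrest is being confirmed. Measuring both products on one blot also removes loading differences from their ratio.

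The remaining assumption is that background recombination stays equal after induction. These cells remain able to make Spo11 breaks, which synapsis restrains. Double Holliday junctions and their associated ZMM proteins help maintain that synapsis, so cutting them is expected to destabilise it and release new break formation. Cdc5 also dismantles the synaptonemal complex, but it additionally shuts down the prophase machinery that supports breakage. Yen1 has no such activity, so this feature of the routine procedure does not carry over.

Five hours is enough for new breaks at HIS4::LEU2 to yield noncrossovers by strand annealing, as well as fresh intermediates for Yen1 to cut. These products would arise preferentially in the estradiol arm, survive subtraction and be misread as resolution of the original junctions. Neither junction disappearance nor confirmed arrest would expose this, and a faint break band would not exclude rapid turnover. The size of the error is unknown, and it could vary across the nuclease panel.

New breaks therefore need blocking after the junctions have accumulated, which requires a conditional allele. Add an auxin degron to an essential Spo11 partner such as Rec104, and deplete it in both arms, allowing about an hour for existing breaks to progress before induction. Confirm in the pilot that breaks disappear and stay absent while vehicle-arm junctions persist, then calculate the vehicle-subtracted ratio as planned.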